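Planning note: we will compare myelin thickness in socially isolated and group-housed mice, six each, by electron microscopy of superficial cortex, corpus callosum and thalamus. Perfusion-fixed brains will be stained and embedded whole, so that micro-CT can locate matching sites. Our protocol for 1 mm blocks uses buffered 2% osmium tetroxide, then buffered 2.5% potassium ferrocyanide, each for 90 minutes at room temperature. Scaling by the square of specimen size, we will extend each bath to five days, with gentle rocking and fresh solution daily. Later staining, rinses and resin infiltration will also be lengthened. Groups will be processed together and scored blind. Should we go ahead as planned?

Your arithmetic is reasonable for diffusion. Five days is eighty times 90 minutes, which corresponds to a specimen about 9 mm across. Rocking and daily changes limit reagent depletion, longer infiltration addresses embedding, and micro-CT and blinding handle site matching and scorer bias. But the scaling also assumes that tissue, once reached, can sit in each reagent without changing further.

Chemical reactions do not slow down because the specimen is larger. Your superficial cortex will meet osmium within minutes and remain in it for five days at room temperature, while the thalamus receives a much shorter exposure. Prolonged osmication can oxidize and cleave proteins, allowing material to leach out and leaving tissue brittle, and fresh solution sustains that attack. The ferrocyanide bath then alters the deposited osmium for far longer at the surface than at the centre. You could obtain a brain that looks fully stained by micro-CT but has extracted cytoplasm, cracks or distorted sheaths in its outer layers. How severe this would be at five days is my uncertainty, and your 90-minute results cannot settle it.

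Processing the groups together gives them the same exposure, but it cannot restore damaged boundaries. Separated lamellae or altered axon profiles could obscure the modest thickness difference expected from isolation, and thin and thick sheaths need not distort equally. Because exposure varies with depth, an artefact could also resemble a regional effect.

The risk of overprocessing the cortex is too high to commit all twelve brains to this schedule. First pilot it on spare brains, alongside a version with the long baths mainly at 4 °C, since cooling generally slows reactions more than diffusion. Compare ultrastructure and myelin thickness at all three sites with your standard 1 mm blocks, and proceed with a schedule only once it both preserves the cortex and stains the thalamus.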